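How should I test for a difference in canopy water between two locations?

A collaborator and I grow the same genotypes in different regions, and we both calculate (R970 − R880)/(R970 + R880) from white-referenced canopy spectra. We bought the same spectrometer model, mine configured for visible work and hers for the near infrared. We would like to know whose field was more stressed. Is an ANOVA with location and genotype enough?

An ANOVA would put any instrument offset into your location term. Units with different mirrors or gratings can disagree at 970 nm, and the white panel does not guarantee agreement. A mere 2% error in R970/R880 moves your index by roughly 0.01. Evidence on the usual size and direction is sparse, so you need to measure yours.

The essential step is to bring both units to one field and read the same plots at the same moment. Cover the wettest through the driest canopies in your data, sharing a panel and using equal height, field of view and smoothing.

For each plot, graph her value minus yours against their average. A flat pattern means you can add the mean difference to your data. A sloping one calls for Deming regression, which allows error in both units. Confirm that corrected differences center on zero in fresh plots, then include the calibration uncertainty in your location test.

If you cannot meet, compare genotypes within each instrument and session, and use leaf water potential to judge which field is more stressed.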